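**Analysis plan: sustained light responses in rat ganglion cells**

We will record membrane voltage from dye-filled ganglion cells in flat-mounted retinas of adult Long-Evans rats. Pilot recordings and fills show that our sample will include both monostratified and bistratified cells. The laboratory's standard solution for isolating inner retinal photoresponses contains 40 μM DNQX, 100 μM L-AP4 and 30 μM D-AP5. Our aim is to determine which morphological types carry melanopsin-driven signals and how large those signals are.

**Rationale.** We will attribute responses to melanopsin only after adding 1 μM ACET, a selective GluK1 antagonist. In mouse retina, the standard solution can leave OFF signaling partly intact, probably through kainate receptors on OFF bipolar cells. Light then withdraws residual excitation, causing a small sustained hyperpolarization and sometimes an offset burst. This could mask a melanopsin response or be mistaken for one.

**Recording.** Each cell will pass through four conditions:

1. We will record in control medium.
2. We will add L-AP4.
3. We will add D-AP5 and DNQX.
4. We will add ACET.

Apparent ON cells will complete every stage, since L-AP4 can reveal hidden OFF input. Each stage will include 15-second steps spanning approximately 11 to 13.5 log photons/cm²/s. Separate cells will remain in the third condition for a matched time, to distinguish ACET's action from slow wash-in of the earlier drugs.

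**Measurement.** Using the lower voltage envelope to limit spike distortion, we will subtract baseline from the mean of the final five seconds of light. Offset activity will be scored separately. Neither lost transients nor silent population spike recordings will count as proof of blockade, because a hyperpolarization could persist in either case.

**Classification.** A hyperpolarization that changes little with intensity and largely disappears in ACET will be scored as probable OFF leakage. A depolarization will be scored as melanopsin-driven if it survives ACET, builds slowly, requires roughly 12 log photons/cm²/s, grows with intensity and decays over many seconds. Melanopsin staining and tracer coupling will help separate intrinsic from relayed signals.

**Limits.** Evidence for leakage is confined to one mouse cell type, the receptor location is inferred, and findings vary among laboratories. Anyone following this plan should therefore inspect the paired traces before and after ACET to establish whether it occurs in each rat cell type.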